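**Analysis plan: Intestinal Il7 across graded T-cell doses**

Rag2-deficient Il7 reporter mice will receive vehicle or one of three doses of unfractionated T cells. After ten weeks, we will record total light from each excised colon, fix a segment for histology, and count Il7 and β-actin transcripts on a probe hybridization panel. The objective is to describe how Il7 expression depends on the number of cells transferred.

Reading dimmer colons as gene repression would confuse fewer producers with less expression per producer. T cells reverse epithelial hyperplasia, which lowers light but largely cancels out of Il7/β-actin. That ratio may climb as IL-7 consumption apparently weakens receptor-mediated repression of Il7.

For each dose, we will therefore express light and histological epithelial cell number relative to vehicle, then divide the first by the second. Because laboratories report mixed outcomes, we will check whether this quotient and the normalized transcript counts both increase before concluding that expression rose.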